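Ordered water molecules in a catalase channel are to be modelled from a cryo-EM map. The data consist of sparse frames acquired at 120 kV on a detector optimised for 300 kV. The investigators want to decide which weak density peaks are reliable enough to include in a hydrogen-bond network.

Water peaks require accurately located electrons. Suppose an electron enters at zero but deposits a fraction f of its charge around distance d, probably through backscattering. Its centroid shifts by fd, while its brightest pixel stays near zero and so locates it better. Remaining position errors contribute high-frequency noise, which spreading suppresses. Therefore, give events covering N ≥ 5 pixels 1/N per pixel, and retain centroids for smaller ones. The cutoff and equal shares are empirical, from one detector model, so check half-map agreement under fixed alignments before modelling waters.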